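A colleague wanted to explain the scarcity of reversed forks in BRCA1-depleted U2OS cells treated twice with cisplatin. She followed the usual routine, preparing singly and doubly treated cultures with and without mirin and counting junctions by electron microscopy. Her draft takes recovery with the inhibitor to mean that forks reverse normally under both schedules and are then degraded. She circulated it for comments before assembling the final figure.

For now, the draft can say only that reversal frequency is sensitive to mirin. The inhibitor also diminishes detectable gaps behind forks and might convert would-be repriming events into reversals. Although that conversion has not been demonstrated, crossing dose schedule with mirin cannot rule it out.

Two additions are essential. She should repeat both schedules in control-depleted cells without mirin. Their fork protection is intact, so reduced reversal after two doses would indicate reduced formation. The difference may be slight and needs replication. She should also test degradation on fibers, labeling for 20 minutes with IdU and 60 with CldU plus cisplatin, then measuring IdU in two-color tracts. Singly treated, BRCA1-depleted cells should show mirin-sensitive shortening near 30%.

Her existing images can be rescored for gaps away from the junction, with S1 digestion of fibers as confirmation.

Her conclusion holds if doubly treated cells have shortened tracts that mirin also rescues. Preserved tracts, more gaps and lower reversal in controls would instead favor suppressed formation, without excluding short resection. She should then test whether PRIMPOL knockdown makes degradation reappear.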